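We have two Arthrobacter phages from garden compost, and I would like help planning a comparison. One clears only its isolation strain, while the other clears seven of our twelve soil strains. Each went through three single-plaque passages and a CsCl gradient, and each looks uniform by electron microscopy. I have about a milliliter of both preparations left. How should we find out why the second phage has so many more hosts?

First establish whether the second tube holds one phage. Genomically different phages can look identical, survive three passages and banding together, and reappear in the same plaque. Your seven strains might be divided between two of them. That is a possibility of unknown frequency, so assign both host lists to the stocks while you check.

1. Use some of each remaining preparation for deep sequencing of nuclease-treated particles. Assemble all clean reads de novo and keep every viral contig.
2. Count complete genomes, each with terminase, portal and capsid genes, and check coverage and unmapped reads. If one accounts for essentially all viral reads, treat that stock as one phage within the detection limit and skip step 3.
3. Design a specific PCR for each genome. Screen several new single-plaque lysates, including uninfected host as a prophage control. Regrow and resequence single-marker lysates. Describe inseparable markers as co-occurring phages.
4. Verify a titer increase on every cleared strain. For a mixture, identify the multiplying member by genome-specific quantitative PCR.

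Look for genes explaining the breadth only once it belongs to one genome.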